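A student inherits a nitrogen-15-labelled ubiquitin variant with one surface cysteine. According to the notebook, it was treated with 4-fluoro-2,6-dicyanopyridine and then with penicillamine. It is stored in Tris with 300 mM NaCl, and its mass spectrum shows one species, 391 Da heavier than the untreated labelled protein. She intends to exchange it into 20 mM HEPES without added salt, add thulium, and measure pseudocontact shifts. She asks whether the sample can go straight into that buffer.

It can. Leaving out salt causes trouble while this kind of tag is still being assembled. Free cysteine condenses sluggishly with protein-bound dicyanopyridine, and at millimolar concentrations it tends to leave one nitrile unreacted, or both if salt is absent. For that reason, assembly with cysteine or penicillamine uses 0.5 M aminothiol together with 300 mM NaCl.

The mass shows that this sample is past that stage. Dicyanopyridine accounts for 127 Da and two penicillamine condensations for 132 Da apiece, making 391 Da. An unfinished tag would have appeared at +127 or +259 Da. With no nitrile left to convert, another incubation would achieve nothing, and ordinary sample preparation is appropriate.

First, she exchanges the protein into the HEPES buffer with a desalting column or centrifugal filter. This also removes any leftover penicillamine.

Second, she measures the absorbance at 280 nm and calculates the concentration as c = A / [(ε + 5400) × l]. Here ε is the untagged protein's extinction coefficient in M⁻¹ cm⁻¹, 5400 is the contribution of one penicillamine-derived tag, and l is the path length in centimetres. Ubiquitin absorbs weakly, so ignoring the tag would greatly inflate the apparent concentration and hence the metal dose.

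Third, she divides the sample and titrates one portion with thulium to about 0.6 ions per tag. For 100 µM protein, that means 60 µM metal. Going substantially higher risks broad lines and precipitation. The other portion receives the same proportion of diamagnetic yttrium or lutetium to serve as a reference.

Finally, she records both spectra at the same temperature and pH. Each pseudocontact shift is the chemical shift in the thulium-bound protein minus the corresponding value in the reference. Her chosen buffer can be used throughout.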